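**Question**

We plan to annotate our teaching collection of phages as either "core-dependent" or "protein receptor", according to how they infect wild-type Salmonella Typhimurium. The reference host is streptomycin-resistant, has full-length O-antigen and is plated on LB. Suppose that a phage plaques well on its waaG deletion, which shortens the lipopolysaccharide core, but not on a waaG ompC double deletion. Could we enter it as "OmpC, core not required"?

**Best answer**

You would be inferring how something normally happens from the fact that it still happens in an altered host. When an alteration lets a second mechanism take over, that mechanism gets credit for the work of the first. Plant biologists face this with aphids, which grow badly on both normal and silencing-defective plants carrying a virus. On the former they are deterred from eating, while on the latter they seem to be poisoned, so the mutant gives the wrong explanation for the normal plant.

Your double deletion would show that OmpC matters in ΔwaaG. But ΔwaaG has lost its O-antigen along with the outer core, and this may be the only reason that OmpC is within reach. Both halves of your catalogue entry could be wrong for wild type.

Test each claim in cells that retain O-antigen. Delete ompC alone, and separately delete waaB to remove the core's branch galactose, confirming an intact ladder by silver stain. Measure adsorption alongside plaques, without skipping the sensitive strains. If smooth ΔompC behaves normally, while ΔwaaB neither adsorbs nor plaques until complemented, enter the phage as core-dependent, with OmpC as an alternative in rough cells.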